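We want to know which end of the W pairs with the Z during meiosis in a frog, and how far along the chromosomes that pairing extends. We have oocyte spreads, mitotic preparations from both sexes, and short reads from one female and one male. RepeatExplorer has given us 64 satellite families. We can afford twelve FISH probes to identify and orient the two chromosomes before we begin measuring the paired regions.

A hasty panel of the twelve most female-biased families could have you measuring an autosomal pair while the best arm markers go untested. The reason follows from where reads originate.

Let a family occupy A bases across all autosomes, Z on each Z, and W on the W. A female carries A_female + Z + W, and a male carries A_male + 2Z. Reads sample those totals, so after normalizing to library size:

R ≈ (A_female + Z + W) / (A_male + 2Z)

First, a large A hides W enrichment. If A is 40 Mb, Z is 1 Mb and W is 6 Mb, R is only 1.12. Second, position never enters the equation, so equal blocks on opposite arms, ideal for your purpose, give 1. Third, A varies between frogs. A purely autosomal family totaling 6 Mb in your female and 2 Mb in your male gives R = 3, with an excess large enough to pass an abundance filter.

The panel follows from these consequences.

1. Reserve at least six probes regardless of R. Begin with families known from relatives' sex chromosomes, then those sharing a supercluster with ribosomal DNA, especially if silver staining puts a nucleolar organizer on the sex pair.
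2. Complete that share with clearly tandem families, both the most abundant and moderately abundant ones (roughly 0.1–0.25% of the genome).
3. Give up to six probes to families with R ≥ 2, no male reads or R < 0.75, most abundant first in each direction. Keep strongly female-biased families even below 0.02%, since they may be W-exclusive.
4. Hybridize several frogs per sex, including the sequenced pair if possible. Score arm, position, site number and intensity, and keep consistent markers.
5. Orient shared markers by two-color FISH, and then measure pairing.

The split is a judgment call based on few species, so let the mitotic slides decide which probes go onto oocytes.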